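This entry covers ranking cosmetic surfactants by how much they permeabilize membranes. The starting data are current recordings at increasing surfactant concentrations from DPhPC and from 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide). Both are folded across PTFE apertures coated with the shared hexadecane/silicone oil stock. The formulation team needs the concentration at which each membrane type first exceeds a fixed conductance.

1. Inspect surfactant-free baselines first. Silicone oil reportedly makes this hybrid leak while sparing DPhPC, so hybrids could cross the threshold misleadingly early.
2. Repeat using silicone-free chambers and films, coating with 4% v/v hexadecane in pentane, which suits both compositions. Merely refolding retains the old oil.
3. Before dosing, aim for G = [I(V) − I(0)]/V below 0.1 nS, and check capacitance to exclude plugs.
4. Verify the cause with several membranes of each composition on each oil, because support is qualitative and limited to one short copolymer.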